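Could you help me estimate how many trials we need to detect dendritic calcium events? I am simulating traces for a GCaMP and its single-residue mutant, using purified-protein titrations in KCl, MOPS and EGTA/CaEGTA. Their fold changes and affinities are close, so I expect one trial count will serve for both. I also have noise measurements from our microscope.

Remeasure the simulation's inputs first. Your buffer lacks magnesium, which at millimolar levels can raise calcium-free GCaMP fluorescence severalfold while leaving the maximum unchanged. One substitution can greatly alter this, so your apparently similar sensors may need very different trial counts.

Repeat both titrations with 1 mM free Mg²⁺, allowing for chelation. Obtain R = Fsaturated/Fcalcium-free, Kd and the Hill coefficient, then simulate each sensor separately, using brightness and kinetics from that buffer. Cellular responses may still be half the prediction or less, so check pilot recordings before fixing trial numbers.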